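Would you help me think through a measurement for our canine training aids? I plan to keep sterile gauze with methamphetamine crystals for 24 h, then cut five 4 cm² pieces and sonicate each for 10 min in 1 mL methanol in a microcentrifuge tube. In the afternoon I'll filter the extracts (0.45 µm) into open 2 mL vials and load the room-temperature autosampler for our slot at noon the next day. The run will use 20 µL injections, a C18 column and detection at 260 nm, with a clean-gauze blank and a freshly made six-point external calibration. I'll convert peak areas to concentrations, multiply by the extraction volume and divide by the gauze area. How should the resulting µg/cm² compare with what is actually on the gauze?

Ordinarily, your calculation would come close to the true loading, or slightly below it if extraction is incomplete. It assumes, though, that the concentration stays unchanged until injection.

Methamphetamine is stable in methanol overnight and should adsorb very little, but your vials will stand open for roughly 20 hours. Methanol is volatile enough that, as a rough estimate, several tenths of your 1 mL could evaporate, depending on temperature, airflow and the vial neck. The drug from crystals, normally the nonvolatile hydrochloride, stays behind. Losing 30% of the solvent inflates the result about 1.4-fold, and losing half doubles it. The level might even fall below the needle's reach. Fresh standards won't share this loss, the blank won't reveal it, and all five replicates could agree while being wrong.

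As planned, your µg/cm² will substantially overestimate what is on the gauze. Seal the vials with septum caps immediately after filtering, and preferably refrigerate them until the run. A nonvolatile internal standard in the extraction methanol would correct for any remaining evaporation.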